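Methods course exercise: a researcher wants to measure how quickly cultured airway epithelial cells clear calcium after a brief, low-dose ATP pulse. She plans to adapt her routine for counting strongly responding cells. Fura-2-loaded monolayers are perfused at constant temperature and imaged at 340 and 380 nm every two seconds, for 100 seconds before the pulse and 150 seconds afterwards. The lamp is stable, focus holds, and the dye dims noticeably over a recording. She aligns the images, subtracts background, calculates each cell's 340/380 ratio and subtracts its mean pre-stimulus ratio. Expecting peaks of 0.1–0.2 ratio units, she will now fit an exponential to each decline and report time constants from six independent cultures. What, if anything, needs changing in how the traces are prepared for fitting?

Counting strong responders only requires a peak to stand well clear of the baseline, so a little drift does no harm. A time constant depends on the tail of the response, where the signal is smallest, so the baseline now has to be right throughout the recording.

Stable temperature, illumination and focus remove several sources of drift, and alignment deals with movement. Two-second sampling should be adequate for declines lasting tens of seconds. That leaves the dimming.

It is tempting to assume that the ratio cancels this, and it would if both signals fell by the same factor. However, fura-2 bleaching can produce fluorescent products that no longer report calcium in the same way, and any cellular autofluorescence left after background subtraction contributes more as the dye fades. The ratio can therefore drift at constant calcium. Subtracting the pre-stimulus mean removes an offset but leaves that slope.

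Would it be large enough to matter? Suppose the ratio drifted by just 0.01 per 100 seconds. The recording ends 200 seconds after the midpoint of the baseline, so the error would reach 0.02, or 10–20% of the expected peak. Upward drift would resemble slow clearance, and downward drift would resemble fast clearance. A constant offset in the fit cannot absorb a slope, and six cultures would not average away a shared bias. Her actual drift is unmeasured, but she already records 50 baseline points per cell from which to estimate it.

She should therefore replace mean subtraction with a drift correction, fitting a line to each cell's pre-stimulus ratio, extending it through the recording and subtracting it before fitting the decay. Because that extrapolates 150 seconds from 100, she should check in a few vehicle-only recordings with identical illumination that the corrected traces stay flat to the end.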